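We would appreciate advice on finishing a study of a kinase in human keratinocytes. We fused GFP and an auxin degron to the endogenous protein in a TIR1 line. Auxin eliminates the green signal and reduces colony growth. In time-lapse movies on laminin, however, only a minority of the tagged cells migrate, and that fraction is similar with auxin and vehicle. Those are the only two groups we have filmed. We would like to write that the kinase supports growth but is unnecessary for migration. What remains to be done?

The detail that stands out is that few cells migrate even in vehicle, and those cells carry the GFP fusion too. If migration needs more kinase activity than growth does, a partly defective fusion could support colonies while already failing at movement. Auxin would then reduce growth and leave migration unchanged. Your colony result therefore cannot validate the movies.

Start by filming the untagged TIR1 parent beside your line. If their baseline migration matches and auxin does not affect the parent, keep the line, since fluorescent degrons often work well. If the parent migrates much more, withhold the claim and rebuild as follows.

1. Fuse only a linker, a minimal degron and HA to the kinase. This is the change most likely to restore a usable control, and it should be your default unless you need live images of the target.

2. Select with a drug marker expressed separately from the kinase, then isolate and genotype clones.

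3. Replace the fluorescence check with an HA immunoblot, sampling several times after auxin addition to establish when the protein is gone.

4. Film the parent and the new line together on laminin, each with and without auxin. Keep the migrating fraction as your readout, since speed among migrating cells can miss a defect.

5. Collect at least three biological replicates. Report 1 − V/P as the tagging cost and 1 − I/V as the depletion effect, where P is the untreated parent's fraction, V the tagged vehicle fraction and I the tagged auxin fraction. The cost should be near zero, with no parental response to auxin.

6. If V is still low and I still matches it, move the tag or turn to an independent perturbation.

Evidence for blaming size specifically is limited, and a short tag can also impair a protein, so the new line needs the parental comparison just as much.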